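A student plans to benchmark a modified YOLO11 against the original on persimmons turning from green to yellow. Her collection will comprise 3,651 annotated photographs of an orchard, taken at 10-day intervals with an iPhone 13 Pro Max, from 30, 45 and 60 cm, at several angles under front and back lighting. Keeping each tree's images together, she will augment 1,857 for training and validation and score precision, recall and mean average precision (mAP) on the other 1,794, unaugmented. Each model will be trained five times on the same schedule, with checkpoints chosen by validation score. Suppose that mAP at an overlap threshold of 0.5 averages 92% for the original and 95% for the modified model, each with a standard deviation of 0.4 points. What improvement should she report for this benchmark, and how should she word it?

A persimmon in this study stays on its tree, with no picking, storage or transfer to alter it before measurement. During the minutes of photography, its lighting and apparent size change, but its ripeness does not. Over each ten-day wait it loses chlorophyll and yellows, which is the transition of interest. The same fruit may therefore appear many times against the same branches, and a detector could benefit from memorising it. Keeping each tree's images together closes that route. Neighbouring trees might occasionally appear in the background, but at 30 to 60 cm they are unlikely to contribute enough labelled fruit to favour one model by three points.

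Every fruit also grows in one orchard and faces one phone under one protocol, so the modified network might be especially suited to those conditions. Its advantage could shrink with another camera or site. However, both models receive the same training conditions and face the same unseen trees, and the claim concerns this benchmark. The shared setting limits how far the result extends without biasing that comparison.

Training randomness is too small to explain the gap. With five runs each and standard deviations of 0.4, the standard error of the difference is about 0.25 points. The gain is roughly twelve times that, with a 95% confidence interval of about 2.4 to 3.6 points for this fixed test set.

She should report an improvement of 3 percentage points. Suitable wording would be, “On 1,794 unaugmented images of held-out trees from the same orchard, acquired with the same camera and protocol, the modified YOLO11 increased mAP at an overlap threshold of 0.5 from 92.0 ± 0.4% to 95.0 ± 0.4% (mean ± standard deviation of five training runs), a gain of 3.0 percentage points.”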